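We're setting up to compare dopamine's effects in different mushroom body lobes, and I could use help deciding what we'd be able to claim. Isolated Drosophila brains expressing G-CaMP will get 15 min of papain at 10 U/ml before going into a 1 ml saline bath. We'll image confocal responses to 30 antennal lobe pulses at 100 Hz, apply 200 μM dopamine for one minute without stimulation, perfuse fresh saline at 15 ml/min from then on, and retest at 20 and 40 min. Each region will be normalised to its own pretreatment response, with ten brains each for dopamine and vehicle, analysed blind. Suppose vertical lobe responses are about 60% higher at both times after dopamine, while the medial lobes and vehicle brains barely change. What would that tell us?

I first wonder whether dopamine could still be present at the retests, since 200 μM is a high dose. Perfusing 1 ml at 15 ml/min gives 300 bath volumes by 20 minutes, so the bath will be clear even with imperfect mixing. Tissue clears more slowly, but diffusion across a fly brain should take roughly seconds to a few minutes, helped by uptake and metabolism. A dwindling residue should also give a fading effect, whereas this one is unchanged at 40 minutes. Lingering dopamine is therefore unlikely.

Next I consider whether papain treatment, drift or repeated stimulation could raise responses. The vehicle brains share all three and stay flat, while normalising each region to itself removes fixed differences in brightness.

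Could the medial lobes simply be unable to show an increase? Poor access seems unlikely to explain a nearly absent effect at this dose in such a small, papain-treated brain. Indicator saturation would require the medial responses to be selectively near their ceiling already, and nothing described suggests that.

I would read the result as showing that brief dopamine exposure, without paired antennal lobe stimulation, is sufficient to enhance evoked calcium responses preferentially in the vertical lobes for at least 40 minutes. I would be comfortable calling that lasting, lobe-selective plasticity in this preparation, supported by comparing the dopamine effect directly between lobes. It would not yet identify which cells dopamine acts on, or establish a change in transmitter release or memory.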